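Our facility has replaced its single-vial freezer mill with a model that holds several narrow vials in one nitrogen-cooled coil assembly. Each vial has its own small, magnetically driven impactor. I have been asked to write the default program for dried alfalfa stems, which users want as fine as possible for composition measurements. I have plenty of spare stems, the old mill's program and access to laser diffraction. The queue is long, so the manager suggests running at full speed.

The hardware looks different, but a reversing field still has to throw a free piece of steel along a tube. Full speed therefore needn't give the finest powder. Such a drive can have a best rate partway up its range, with something like double the particle size at the top. The impactor may be getting called back before it lands properly, though I can't claim that as established. Adding time is unlikely to rescue a poor rate, and it would lengthen the queue.

I can't simply copy the old program either, because both the vials and the loads have changed. Here is my order of work.

First, I'll settle the mass per vial and fill the holder as users will. My baseline will be 10 per second, with a 5-minute precool, four cycles of 3 minutes and 1-minute cooling breaks.

Second, I'll repeat that with new stems at 8, 12 and 15, adding the maximum if it is higher. Most of my effort belongs here, since a miss of just two per second can matter. If an end of the range wins, I'll look beyond it where the controller allows.

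Third, I'll turn each diffraction result into D[3,2] = 1/Σ(vᵢ/dᵢ), dividing each bin's volume fraction by its diameter, summing and taking the reciprocal. Smaller is better. I'll also read the 90th-percentile diameter, because surviving fibers could hide behind a good mean.

Fourth, at the leading rate, I'll vary the four cycles from 1 to 5 minutes each and take the earliest point where the curve flattens.

Fifth, I'll rerun that rate and the adjacent ones in separate sessions. My starting numbers have thin support and come from other equipment, so these repeats will decide the default.

I won't roast the stems to help them break, since users need native composition. The posted instructions will require a new rate check for any different tissue, fill or vial.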